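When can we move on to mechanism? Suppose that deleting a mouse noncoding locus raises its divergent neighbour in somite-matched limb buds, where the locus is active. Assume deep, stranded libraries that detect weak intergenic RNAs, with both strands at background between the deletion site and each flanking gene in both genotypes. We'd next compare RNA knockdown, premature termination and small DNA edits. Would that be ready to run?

Developmental stage is the familiar objection, but somite matching takes care of it. More relevant is that your premise comes from one large removal. Whatever else was housed in the removed part goes too, and its loss can be mistaken for the function under study.

At noncoding loci, that can mean the signals ending transcription in either direction. Unannotated promoters left standing then make longer RNAs that can inflate even a divergent neighbour's counts. To do so, however, those RNAs must cross the intervening DNA, where adequate strand-specific coverage should reveal them. In your scenario that DNA is quiet in mutant and wild type, in the right tissue, so readthrough is an unlikely explanation.

Yes, proceed. Use the same tissue and stage, and let your three perturbations test whether the RNA, its transcription or a DNA element accounts for the change.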